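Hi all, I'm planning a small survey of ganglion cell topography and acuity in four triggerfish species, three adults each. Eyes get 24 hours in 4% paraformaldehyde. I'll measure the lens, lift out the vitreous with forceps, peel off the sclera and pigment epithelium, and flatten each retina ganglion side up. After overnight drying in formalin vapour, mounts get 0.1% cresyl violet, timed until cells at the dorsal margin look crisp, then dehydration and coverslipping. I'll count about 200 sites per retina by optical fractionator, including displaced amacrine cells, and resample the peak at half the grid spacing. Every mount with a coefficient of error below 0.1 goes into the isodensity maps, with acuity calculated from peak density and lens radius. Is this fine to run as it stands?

Fixation looks reasonable, since 24 hours should make the retina firm enough to handle without becoming too brittle. Drying helps adhesion at the cost of shrinkage, but an attached mount shrinks mainly in thickness, so areal densities should largely hold. Including displaced amacrine cells inflates the counts, though acuity scales with the square root of density and you can report it as an upper estimate. About 200 sites, with finer sampling at the peak, is sensible for mapping.

The staining endpoint gives me more pause. Too little cresyl violet leaves cells invisible, while too much merges crowded cells into a dark sheet. You are choosing that balance at the dorsal margin, where cells are probably sparse and easily reached. Your acuity comes from the densest region, where they may be small and stacked. That region could be overstained when the margin looks perfect. It could also be understained, because forceps can leave a film of vitreous that slows dye entry. I can't tell which, if either, will happen, but both would lose cells and could flatten or shift the peak.

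Would the coefficient of error catch that? It measures sampling precision, so a consistently undercounted region can pass 0.1 comfortably. Halving the grid spacing would just repeat the bias, and the same handling could reproduce it in all three fish.

So I'm fairly confident the design is sound, but I would change how you accept the mounts. Starting with one retina, judge staining in the central and temporal regions at high power before coverslipping, clearing residual vitreous or adjusting staining and differentiation until cells are distinct throughout the layer. Then admit a mount to the maps and acuity estimates only if its densest region is countable and free of unexplained pale patches, whatever its coefficient of error.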